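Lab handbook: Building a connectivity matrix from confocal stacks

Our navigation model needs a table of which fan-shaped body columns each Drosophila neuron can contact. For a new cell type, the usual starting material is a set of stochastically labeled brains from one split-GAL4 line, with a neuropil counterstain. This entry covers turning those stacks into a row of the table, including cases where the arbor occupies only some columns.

1. Divide arbor width by layer width. Treat partial coverage as provisional, because a driver may stunt its cells, and bright repeats would share that defect.
2. Compare known types in this line, including multicell brains, with other lines. Shared shortening implicates the driver, although how often this happens is unknown.
3. Find the target in an independent line or electron microscopy, matching soma and tract, since width is in question.
4. Enter the independently observed extent. Lacking one, run both partial and full coverage, because false zeros understate connectivity.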